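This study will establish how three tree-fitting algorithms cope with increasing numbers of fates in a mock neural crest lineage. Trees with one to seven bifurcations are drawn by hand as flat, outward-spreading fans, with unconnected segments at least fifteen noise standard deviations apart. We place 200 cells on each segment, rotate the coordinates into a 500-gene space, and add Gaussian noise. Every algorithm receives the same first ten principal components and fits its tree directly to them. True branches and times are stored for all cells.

The natural first analysis is to plot each algorithm's accuracy against bifurcation count and read any decline as difficulty with larger trees. We will do exactly that.

That reading becomes unsafe when a generator chooses branch directions at random, as Splatter's paths mode does. Larger trees then tend to contain unrelated segments lying side by side, which handicaps algorithms unequally. Here, the drawing fixes a wide gap between unconnected segments at every size. Rotation preserves distances, and the leading components retain the plane of the fan. The input therefore has the shape its labels describe, and all seven levels will enter the comparison without further screening.

1. We will generate twenty replicates per level, with fresh cell positions and noise. Each algorithm will receive identical datasets and the true root, with settings fixed beforehand.

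2. We will measure branch recovery as the normalized mutual information between stored and inferred assignments. This lowers the score both for fragmenting a true branch and for fusing separate ones.

3. We will measure ordering on the longest true path from root to tip, because cells on parallel branches have no comparable order. The score is gamma = (C − D)/(C + D), where C is the number of cell pairs ordered as in the truth and D is the number ordered oppositely.

4. We will plot both measures against bifurcation count, with means and intervals across replicates. Differences between algorithms will be calculated within each dataset, and failed runs will be listed.

5. We will interpret a consistent fall as that algorithm's difficulty in recovering more highly branched trees, and favour the one that stays most accurate at the upper levels. If branch recovery and ordering favour different algorithms, we will state both results.

The conclusions will apply to clearly diverging lineages under this noise model.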